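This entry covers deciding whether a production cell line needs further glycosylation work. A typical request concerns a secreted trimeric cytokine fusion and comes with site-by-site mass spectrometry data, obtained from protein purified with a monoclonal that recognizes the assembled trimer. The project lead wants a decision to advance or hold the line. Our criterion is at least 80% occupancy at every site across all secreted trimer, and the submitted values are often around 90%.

1. Do not advance the line on these data alone. Conformation-dependent capture can overstate occupancy by roughly 20 percentage points or more, however distant the site from the epitope. A failing line could therefore pass.
2. Obtain at least two independent harvests of tagged protein. Divide each between antibody and tag purification, so that culture differences cannot explain a discrepancy.
3. Collect trimer from the tag eluate by size exclusion, since tags also recover smaller species. Run a native gel, which verifies size but cannot certify folding.
4. Process both samples identically, calculating glycosylated signal over glycosylated plus unglycosylated signal at each site.
5. Weigh each site's discrepancy against harvest variation. Averages conceal isolated failures.
6. Apply the 80% criterion to the tag-purified trimer, because it better represents what the line secretes. Record the route with every value.
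7. If only antibody data exist, mark the decision unresolved. Evidence on the bias is too sparse to support a standard deduction, and only the paired measurement shows whether your product is affected.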